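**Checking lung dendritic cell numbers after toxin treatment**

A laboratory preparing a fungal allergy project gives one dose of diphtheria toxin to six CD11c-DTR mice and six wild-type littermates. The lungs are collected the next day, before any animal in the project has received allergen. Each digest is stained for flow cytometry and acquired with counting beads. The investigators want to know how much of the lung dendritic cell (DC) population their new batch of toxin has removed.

Compare total DC counts between the two groups in the usual way.

Totals can mislead when toxin is given for several days during ongoing lung inflammation. CD64+ inflammatory DCs can then rise above control numbers and offset the loss of conventional DCs, so depletion has to be judged on subsets such as XCR1+ cDC1s and Mgl2+ cDC2s. These lungs, however, were taken before any challenge, one day after a single dose. There is no allergic inflammation to build up an offsetting population, and the total answers the question.

1. Gate live, single CD45+ cells, and exclude T cells, B cells, NK cells and granulocytes.
2. Remove macrophages with a combination of markers. Alveolar macrophages are autofluorescent, Siglec-F+ and CD11c-high, while MerTK together with CD64 helps identify interstitial macrophages. Take particular care here, because alveolar macrophages are numerous and readily contaminate a CD11c gate.
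3. Draw the MHCII+CD11c+ gate on the wild-type samples and apply it to every mouse.
4. Calculate cells per lung as (DC events / bead events) × beads added, divided by the fraction of the digest that was stained. Absolute counts are preferable because percentages also move when other leukocytes change.
5. Calculate depletion as 1 − (mean CD11c-DTR count / mean wild-type count). Both groups received toxin, which controls for effects unrelated to the receptor.
6. Plot the individual mice and report the estimate with its uncertainty.

A large fall shows that the batch works at this dose. If the total barely changes, take that as evidence of poor depletion, and check the genotypes, toxin storage, dilution and injections.

The estimate describes unchallenged lung one day after dosing. If the project later combines repeated doses with allergen exposure, depletion will need to be verified again under those conditions.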